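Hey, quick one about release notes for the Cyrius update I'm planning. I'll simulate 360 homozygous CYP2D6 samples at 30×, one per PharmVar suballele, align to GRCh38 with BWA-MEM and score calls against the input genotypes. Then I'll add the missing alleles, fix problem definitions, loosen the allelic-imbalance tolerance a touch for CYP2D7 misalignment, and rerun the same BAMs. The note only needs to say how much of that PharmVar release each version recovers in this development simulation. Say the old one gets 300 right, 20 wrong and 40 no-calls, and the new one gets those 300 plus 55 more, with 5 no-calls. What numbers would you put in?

The quantity needed is the share of the PharmVar release recovered in this simulation, so the denominator is all 360 suballeles, including no-calls. The old version recovers 300/360, or 83.3%, and the new one recovers 355/360, or 98.6%. Because the same BAMs are used, the difference comes from the software changes.

One concern is that the definitions and tolerance were revised using the samples being scored. A looser imbalance tolerance could produce wrong or missing calls in real genomes, particularly at low depth or with heterozygous and structural genotypes, which this simulation does little to test. That would matter for a claim about clinical accuracy. Here, however, the claim concerns recovery of a fully enumerated catalogue under stated conditions, and adding missing alleles is precisely the improvement being reported. Within that scope there is no sign of a cost, since all 300 previously correct calls survive and no wrong calls remain.

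The note could read: “In a development simulation of 360 homozygous CYP2D6 samples, one per suballele in PharmVar release [version] (30×, BWA-MEM, GRCh38), correct calls rose from 300/360 (83.3%) to 355/360 (98.6%), a gain of 15.3 percentage points. Incorrect calls fell from 20 (5.6%) to zero and no-calls from 40 (11.1%) to 5 (1.4%), with no previously correct calls lost. The same simulated samples were used to guide this update.”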